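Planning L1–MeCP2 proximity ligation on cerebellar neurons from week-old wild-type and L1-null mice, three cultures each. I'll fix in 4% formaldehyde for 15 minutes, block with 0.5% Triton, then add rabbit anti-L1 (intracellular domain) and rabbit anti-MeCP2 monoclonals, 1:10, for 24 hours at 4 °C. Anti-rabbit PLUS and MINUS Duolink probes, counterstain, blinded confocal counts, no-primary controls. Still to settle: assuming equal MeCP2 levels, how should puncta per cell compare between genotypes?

Both primaries are rabbit, and both probes are anti-rabbit. Proximity ligation reports a pair of proteins only when PLUS is directed to one and MINUS to the other. Here either probe can bind either primary, and because the probes are polyclonal, a single rabbit IgG can carry both. One bound MeCP2 antibody can therefore produce a punctum, as can two neighbouring ones. This is effectively the arrangement used to detect a single protein.

MeCP2 is abundant in neuronal nuclei and is assumed equal between genotypes, so L1-null neurons should show plenty of nuclear puncta, possibly merging into patches. Wild-type neurons will have the same signal, plus puncta from L1 alone, mainly along membranes and in the cytoplasm. Any true L1–MeCP2 contacts will be indistinguishable from these.

Could nonspecific binding at 1:10 also put puncta in the nulls? It could add some, depending on stock concentration, but perfectly specific antibodies would give the same failure, so titration or better blocking won't rescue the design. The no-primary controls will probably look clean and be falsely reassuring, because they omit the antibodies that bring the probes together.

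Expect abundant puncta in both genotypes, with broadly similar nuclear counts and probably a higher whole-cell total in wild type. That excess would reflect L1 expression and would not establish proximity to MeCP2.

Before using the cultures, replace one primary with a validated antibody from another species, such as mouse anti-MeCP2, and use anti-mouse and anti-rabbit probes of opposite polarity. Alternatively, conjugate the two rabbit antibodies directly to PLUS and MINUS oligonucleotides. Titrate them, and run each primary alone with both probes where secondaries are used. With that design, real proximity should give wild-type counts clearly above a low L1-null background.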